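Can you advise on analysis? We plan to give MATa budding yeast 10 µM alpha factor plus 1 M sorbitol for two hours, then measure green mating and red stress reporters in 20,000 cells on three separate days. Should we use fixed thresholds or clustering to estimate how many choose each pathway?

Either method assumes that cells withstand both stimuli together. Where a treatment kills, loss of function gets mislabelled as a regulated state. Mouse hypothalamic neurons deprived of inhibition can die, probably from overexcitation, and the resulting obesity may be blamed on signalling.

Your equivalent would be a convincing red-only cluster. Dead yeast stop making reporter and can fluoresce red, so you'd overestimate exclusive choice.

Fix the treatment first. Expect roughly a third dead with that sorbitol mixture, versus about 6% if you substitute 0.75 M KCl, though the reason is unknown. Switch to KCl, and verify survival under single and combined treatments with 0.01% methylene blue. Set thresholds using identically treated reporter-free cells, after excluding dead cells independently of both reporters, and report the excluded fraction.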